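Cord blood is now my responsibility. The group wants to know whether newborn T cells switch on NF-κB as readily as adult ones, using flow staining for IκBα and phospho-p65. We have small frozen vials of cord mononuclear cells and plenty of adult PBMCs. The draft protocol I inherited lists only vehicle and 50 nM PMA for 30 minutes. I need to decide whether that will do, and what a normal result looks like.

Everything depends on getting the adult benchmark right. My instinct says that without ionomycin only some T cells will respond, but I learned that rule for cytokine production. For this early step, protein kinase C activation is enough. Essentially all adult T cells, and B cells too, should lose IκBα and gain phospho-p65. If half my adult T cells sit still, I have reagent, temperature or fixation to troubleshoot before comparing ages.

So PMA stays as written. I'll add a tube of 100 ng/mL ultrapure LPS, since monocytes aren't expected to shift convincingly with PMA under these conditions.

I'll rest both cell types overnight, stimulate them side by side at 37°C, and overlay each lineage on its own vehicle control. I'll compare median shifts and peak shapes, because a percent-positive gate could miscount overlapping tails as nonresponders.

The adult pattern has only modest support, and I can't assume it holds for thawed cord cells. I'll pilot one vial of each before committing the rest.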